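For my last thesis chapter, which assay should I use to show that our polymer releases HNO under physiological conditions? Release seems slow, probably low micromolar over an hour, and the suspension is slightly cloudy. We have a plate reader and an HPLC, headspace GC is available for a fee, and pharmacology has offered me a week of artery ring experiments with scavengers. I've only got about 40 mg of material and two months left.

I'd use phosphine trapping with HPLC. The trap accumulates product during slow release, and you can spin out the cloudiness before injection. Choose a published Staudinger ligation trap that gives a stable amide or urea, and order it or its precursors now. Quantify that product, since phosphine oxide also forms in air.

1. Spend the first two weeks validating the method without polymer. Use pH 7.4 phosphate buffer at 37 °C with 50 µM DTPA, starting with about 200 µM trap and just enough acetonitrile to dissolve it.
2. Calibrate with 0.5 to 20 µM Angeli's salt, freshly dissolved in cold 10 mM NaOH. Check recovery against authentic product if you can.
3. Run three independent polymer incubations in capped vials. At 1 mg in 1 mL each, you'll have plenty left for controls. Sample at 0, 15, 30, 60 and 120 minutes, centrifuge and inject promptly.
4. Include trap alone, spent or donor-free polymer, nitrite and DEA/NO. Add Angeli's salt to spent polymer too, in case product sticks to the pellet.
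5. Repeat with 1 to 5 mM glutathione, which should compete for HNO and reduce the peak.

For independent confirmation, pay for one batch of headspace GC, looking for nitrous oxide that disappears with thiol present. Omit the phosphine, keep the headspace small, and check that they have an electron capture detector or comparable sensitivity. Make GC your main assay if the trap is delayed or your polymer contains S-nitrosothiols, which also react with phosphines.

A fluorescent probe such as P-Rhod is better for screening many formulations, provided you read cleared supernatants. I'd take the artery week only if the chapter needs biological activity, because scavengers give indirect evidence and slow release makes their effects harder to interpret. A controlled HPLC time course with GC confirmation should support your claim and leave a month for writing.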